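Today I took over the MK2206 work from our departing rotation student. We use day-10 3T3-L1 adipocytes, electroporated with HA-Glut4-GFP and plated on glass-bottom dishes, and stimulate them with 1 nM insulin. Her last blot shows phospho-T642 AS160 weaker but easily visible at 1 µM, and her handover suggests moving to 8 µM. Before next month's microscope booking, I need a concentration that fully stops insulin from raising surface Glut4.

Does her band mean that Glut4 is still moving? It need not. Under MK2206, a sizeable T642 signal can coexist with no translocation at all. A threshold, other sites or other substrates might explain that, but the mechanism is unsettled. Going to 8 µM to clear the lane could add off-target risk without blocking anything more. I should let the dishes decide.

I need two sets of cells, one with the reporter alone and one that also gets Akt2-W80A, which resists this drug. Both constructs should stay close to native abundance. I'll starve the cells of serum for two hours and pretreat for an hour with vehicle or 0.01, 0.03, 0.1, 0.3, 1, 3 or 10 µM. Each dose gets paired dishes, one left basal and one given 1 nM insulin for half an hour.

Next I'll label HA on unpermeabilized cells, subtract background and take HA/GFP for roughly 50 cells per condition, repeating on three or more separate occasions. The surviving response is (insulin with drug − drug alone) divided by (insulin with vehicle − vehicle alone). I'm fixing my cutoff at 0.10 now, before seeing any images. The smallest dose that meets it is my candidate, however dark its band, and her 1 µM may well pass. The blot just documents Akt engagement.

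Rescue makes that candidate trustworthy. In drug, the W80A cells should respond across an insulin series just as untreated controls do, and in vehicle the mutant should make no difference. I want a full block and a full rescue at the same concentration. Beyond 1 µM, where resistance isn't established, a failure could reflect either inhibition of W80A or another target.

Not every lab sees the same pattern, so I'll lyse sister dishes to test it here. My answer will cover only translocation in these cells, with this timing and insulin level.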